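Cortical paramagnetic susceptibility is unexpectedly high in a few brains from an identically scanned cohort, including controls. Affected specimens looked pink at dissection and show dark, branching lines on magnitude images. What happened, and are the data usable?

Those brains were almost certainly incompletely perfused. Pink tissue points to retained blood, and the dark branches are vessels containing deoxyhaemoglobin and methaemoglobin, both paramagnetic. That also explains why controls are affected. Air in the vessels can produce similar lines, but wouldn't account for the colour.

The data may be partly usable, but the uncorrected cortical values aren't a valid measure of tissue iron. Treat the diamagnetic maps cautiously too, since the two components are estimated together. I'd handle them this way:

- Grade every brain for residual blood, blind to group, using dissection notes and minimum intensity projections of a late echo. Milder cases may have gone unnoticed.
- Mask the vessels with a margin of a voxel or two for blooming, using the same rule throughout. Select by tubular shape, because an intensity threshold alone also removes plaques and iron deposits.
- Compare regional medians in affected and well-perfused controls. If they agree and stay stable as you widen the mask, keeping the masked data is reasonable. Report results with and without those brains.
- If values remain high, exclude the affected regions or specimens, because capillary blood is too fine to mask. With only a few affected, exclusion is the cleanest primary analysis anyway, provided the groups stay reasonably balanced.

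The scans should still serve for volumetry. Further soaking won't reliably clear trapped red cells, so rescanning is unlikely to help. For confirmation, look for red cells in vessels on an H&E section, as Perls' stain doesn't detect haemoglobin iron.

For the next batch, assuming these are mice, start while the heart is still beating and flush with bubble-free PBS containing about 10 U/mL heparin at 5 to 10 mL/min. Keep the needle in the left ventricle and switch to fixative only when the outflow is clear and the liver pale, usually after 20 to 30 mL. Swelling lungs or fluid at the nose means you should reposition the needle or lower the flow.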